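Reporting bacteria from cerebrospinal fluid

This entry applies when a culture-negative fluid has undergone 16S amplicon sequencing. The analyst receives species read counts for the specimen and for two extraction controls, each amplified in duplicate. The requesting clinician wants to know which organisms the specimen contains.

1. Measure taxa against the specimen's own background. Scarce contaminants enter PCRs randomly, so absence from controls proves little.
2. Verify that controls split before PCR share a dominant contaminant, because the reference must be dependable.
3. Among each control's top five contaminants, take the highest specimen count as C.
4. Accept taxa above C, and omit those below roughly 0.2 × C, where strays abound. Label intermediate taxa "likely" only if absent from all controls.
5. For low-load specimens lacking this reference, replicate the PCR, since strays seldom recur. Keep reproducible taxa unexplained by controls.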